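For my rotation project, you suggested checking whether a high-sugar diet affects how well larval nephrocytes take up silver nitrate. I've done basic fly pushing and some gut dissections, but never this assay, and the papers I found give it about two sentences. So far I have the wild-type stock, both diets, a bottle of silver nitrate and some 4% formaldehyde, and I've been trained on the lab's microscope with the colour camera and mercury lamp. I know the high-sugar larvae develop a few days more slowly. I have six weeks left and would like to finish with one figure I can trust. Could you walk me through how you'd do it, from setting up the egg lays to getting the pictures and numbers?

I'd give both groups the same silver pulse, matched by stage. Pilot for two weeks, then run three independent batches.

- Collect four-hour lays, starting high sugar a few days earlier, with 40 larvae per vial.
- Move early third instars onto their own diet with 0.005% silver nitrate for 24 hours in darkness. Include no-silver controls, and check feeding with blue dye, since eating less mimics poor uptake.
- Dissect out the proventriculus with its garland cells in PBS, fix for 20 minutes, wash and mount in glycerol.
- Focus in brightfield, then give every cluster, controls included, identical mercury lamp UV through the DAPI filter to turn yellowish granules permanently brown. Try 10 seconds, checking in your pilot that darkening has plateaued.
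- Photograph in brightfield with fixed exposure and white balance. If still pale, lengthen the silver pulse.
- Measure background-corrected optical density per cell in Fiji, blinded, averaging within each larva. Darkness may not be proportional to silver content.

Plot ten larvae per diet per batch, coloured by batch, and test diet with batch as a block.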